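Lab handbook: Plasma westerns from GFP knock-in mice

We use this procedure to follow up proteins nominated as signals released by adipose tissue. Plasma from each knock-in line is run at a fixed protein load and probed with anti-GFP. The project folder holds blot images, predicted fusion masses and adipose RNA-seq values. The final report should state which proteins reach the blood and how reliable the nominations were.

A protein can circulate normally and still leave an empty lane when tagged. GFP may impair folding or export, proteases may remove it, and background may mask it. Allow for losing half or more of true proteins. That figure rests on little evidence and may differ in mouse plasma, so measure it for each project.

1. Assemble a reference panel of at least five independently established plasma proteins with comparable knock-ins. Span the nominees' abundance, size and processing. This choice matters most, because abundant controls alone will probably flatter the assay.

2. Handle references and nominees identically, so that one detection rate can be judged against the other. Include untagged mice to expose background bands and an intracellular GFP line to expose leakage.

3. Apply one scoring rule to avoid favoring either group. A positive is reproducible, has the predicted mass, is absent from untagged plasma and exceeds leakage. Record everything else as inconclusive.

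4. Retain references that give no band, since removing them erases the miss rate. If none is visible, fix the assay before continuing.

5. For k detected among n references, report sensitivity s = k/n and false-negative rate 1 − s. Small panels are imprecise, so add the 95% Wilson interval for s, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84).

6. Set the confirmed count beside N × s, the expected yield if all N nominees circulate. Agreement is compatible with reliable nominations but proves nothing about any empty lane. A much lower count points to false nominations or easier references.

7. Compare RNA levels of detected and missed lines by Mann–Whitney test before blaming expression. Strong transcription does not make an absence decisive.

8. Follow up valuable misses by enrichment or tagged overexpression in adipose tissue, since either may reveal a hidden protein. Overexpression establishes only that it is able to enter the blood.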